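# Choosing a background inhibitor for nucleoside uptake assays

## Dipyridamole raises the uridine control signal

An inhibitor added to suppress background transport sometimes raises the control signal instead. Dipyridamole does this when uptake of unlabelled uridine is measured by LC-MS/MS in 293 cells with inducible human CNT3, a concentrative nucleoside transporter. Uninduced cells serve as the control.

Dipyridamole blocks the cells' own equilibrative transporters, ENT1 and ENT2, so it looks like the obvious way to clean up the assay. Yet at 5 µM it roughly doubles the signal in induced cells and nearly quadruples it in uninduced cells, halving the induced/uninduced ratio. Judging the inhibitor by the induced signal alone therefore makes a worse signal-to-background ratio look like an improvement.

The cause is unknown. Equilibrative transporters carry nucleosides in both directions, and mass spectrometry cannot distinguish added unlabelled uridine from the cells' own. One possible explanation is that blocking exit traps uridine in control cells. Dipyridamole might instead act outside transport, for example on uridine metabolism.

## Use NBMPR for a wide uridine ratio

Add 50 nM nitrobenzylthioinosine (NBMPR), which selectively blocks ENT1, together with the substrate. With 10 µM uridine for 10 minutes at 37 °C, it raises the induced signal, leaves controls about as low as without inhibitor, and gives a ratio of a little over twentyfold. Omitting the inhibitor gives nearly as good a ratio.

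The penalty concerns the ratio. Dipyridamole still gives a somewhat larger difference between induced and uninduced rates than NBMPR does, and that difference is used to calculate transport efficiency (clearance).

## Other substrates and cells

With 1 µM gemcitabine for 5 minutes in the same cells, dipyridamole does not raise the control signal, and both inhibitors improve the ratio. Either is workable there, although NBMPR's hundredfold lower concentration may reduce the risk of inhibiting the transporter under study. Whether the uridine penalty extends to other substrates, cells, transporters, doses, incubation times or labelled-substrate assays isn't established.

For a different setup, run induced and uninduced cells side by side, with and without your intended inhibitor. You are affected if it raises the uninduced signal proportionally more than the induced signal, beyond replicate scatter.

By default, when you need a wide ratio for unlabelled uridine uptake through CNT3 in 293 cells, use 50 nM NBMPR rather than 5 µM dipyridamole.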